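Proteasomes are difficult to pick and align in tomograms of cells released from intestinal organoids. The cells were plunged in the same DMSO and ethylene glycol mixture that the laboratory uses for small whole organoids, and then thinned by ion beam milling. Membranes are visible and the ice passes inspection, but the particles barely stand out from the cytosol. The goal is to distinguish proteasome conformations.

Suspect that the freezing mixture is stronger than single cells require. They cool faster than whole organoids and need less protection. Any extra cryoprotectant narrows the contrast between protein and solvent without producing an ice defect to warn you.

Mouse embryos illustrate the scale of the adjustment. Whole embryos take 7.5% each of DMSO and ethylene glycol, yet isolated 6/8-cell blastomeres vitrify reliably with about a third of that, 2.33% each. For them, 1.75% is inadequate. These values are not validated for organoid cells, which are smaller and may need less.

Freeze a descending series, such as 3.5%, 2.33%, 1.75%, 1% and none, with cells sparsely distributed and blotting unchanged. Examine several lamellae from separate grids at each level. Continue past the first success, and settle on the lowest level that vitrifies every time.

Then compare old and new preparations at equivalent thickness and defocus. Plot 1/d² against ln N, with d the resolution and N the particle number. The slope equals 2/B, so a steeper line means a smaller B-factor and better data.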